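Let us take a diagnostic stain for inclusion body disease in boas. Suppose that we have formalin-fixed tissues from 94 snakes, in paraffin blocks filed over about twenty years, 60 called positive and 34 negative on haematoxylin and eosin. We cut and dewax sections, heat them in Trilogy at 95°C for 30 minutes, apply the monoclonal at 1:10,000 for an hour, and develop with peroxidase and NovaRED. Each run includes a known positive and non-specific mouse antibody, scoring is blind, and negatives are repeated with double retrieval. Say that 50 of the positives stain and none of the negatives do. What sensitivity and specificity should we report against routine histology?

We should report a sensitivity of 83% and a specificity of 100% against routine histology. Sensitivity is the fraction of histologically positive snakes that stain, which is 50 of 60, with an exact 95% confidence interval of roughly 71% to 92%. Specificity is the fraction of histologically negative snakes that remain unstained, which is 34 of 34, with an interval of roughly 90% to 100%. Overall, the methods agree for 84 of 94 snakes, or 89%.

With blocks up to twenty years old, we might wonder whether the ten misses reflect decay of the antigen in storage. For that to distort the estimate much, the older blocks would have to lose so much reactivity that their inclusions became undetectable. Yet most protein antigens keep well for decades inside paraffin blocks, where they are dehydrated and largely shielded from air. Loss is much more troublesome in sections stored after cutting, and we are cutting ours for the study. Our target is also densely packed into inclusions, and we score it as present or absent, so modest fading would seldom turn a positive into a negative. Repeating the negatives with double retrieval gives weak or masked antigen a further chance to appear. We therefore have little reason to blame block age, and no grounds for dropping older cases or adjusting the figures.

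The rest of the design supports taking the counts as they stand. The known positive shows that each run worked, the non-specific mouse antibody reveals background staining, and blind scoring keeps the original diagnosis from influencing our calls. We can state that, in formalin-fixed archival tissue, the stain detected 50 of 60 histologically positive cases (83%) and gave no positive results among 34 histologically negative cases (100% specificity).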